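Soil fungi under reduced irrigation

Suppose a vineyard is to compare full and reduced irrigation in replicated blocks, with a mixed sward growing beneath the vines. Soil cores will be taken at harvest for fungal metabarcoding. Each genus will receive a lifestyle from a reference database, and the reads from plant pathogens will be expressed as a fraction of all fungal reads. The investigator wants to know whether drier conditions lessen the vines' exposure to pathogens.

The fraction pools the pathogens of all plants, so a change may belong mostly to one fungus that never attacks grapevine. Dominance of a treatment effect by one taxon of uncertain host is known from grass pots in one soil. Its occurrence in a vineyard must be checked.

First identify the abundant guild members and those that respond to irrigation. Then fit the model twice, with and without the dominant responder, and report both estimates. Judge how far the effect shrinks, since a larger P value alone cannot show that it has disappeared.

Next confirm the leading taxa's names and look up their hosts, retaining generalists among the plausible vine pathogens. Record the sward's composition. Absence from vine-free ground does not identify a host, because shade, moisture and vegetation may also differ.

An effect that remains among plausible vine pathogens justifies testing mechanisms involving the vines. An effect that fades is reported as chiefly that taxon's response, which matters if it attacks grapevine. When its host is uncertain, examine vines and sward separately for infection before judging exposure.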